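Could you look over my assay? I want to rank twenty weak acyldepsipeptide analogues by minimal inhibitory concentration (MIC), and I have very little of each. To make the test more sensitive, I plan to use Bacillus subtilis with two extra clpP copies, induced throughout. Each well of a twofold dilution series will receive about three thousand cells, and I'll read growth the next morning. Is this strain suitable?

Yes. Inducing those copies does increase susceptibility. They disappoint when used to suppress resistant mutants in large selections: colonies still arise at roughly the single-copy frequency, about one per million cells, with only one copy mutated. At three thousand cells per well, however, only about one well in three hundred would start with such a mutant.

Keep the inducer and inoculum constant, include drug-free and sterile controls, and run replicate dilution series. Read each MIC as the lowest concentration preventing visible growth, and rank your analogues as planned.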